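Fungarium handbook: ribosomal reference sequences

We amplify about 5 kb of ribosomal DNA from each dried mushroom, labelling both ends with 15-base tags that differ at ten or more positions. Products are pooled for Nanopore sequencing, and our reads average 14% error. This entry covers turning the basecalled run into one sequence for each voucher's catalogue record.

At 14% error, even widely spaced tags can be misidentified.

1. Require both tags within two edits. Allowing four can mix vouchers and multiply consensus error roughly tenfold, despite polishing.
2. Plan for at least 100 filtered reads each, and accept no fewer than 30, because shallow consensuses retain errors.
3. Fill shortfalls by resequencing, which adds depth without weakening assignment.
4. Compare consensuses from random subsamples with independent references to find where accuracy plateaus.
5. Check that unused tag pairs stay nearly empty, because the two-edit cutoff rests on narrow evidence.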